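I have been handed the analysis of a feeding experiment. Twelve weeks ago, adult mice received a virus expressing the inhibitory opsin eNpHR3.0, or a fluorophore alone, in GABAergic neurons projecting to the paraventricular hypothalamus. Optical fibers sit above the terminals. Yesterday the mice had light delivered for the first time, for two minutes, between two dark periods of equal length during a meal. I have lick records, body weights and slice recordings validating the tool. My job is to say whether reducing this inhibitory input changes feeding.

Twelve weeks and reduced inhibition in this nucleus make me stop and think. When adult neurons there lose GABA-A γ2, they can look merely disinhibited at week four and be dying by weeks eight to twelve. A late feeding phenotype may then reflect a lesion. For that design I would want serial cleaved caspase-3 staining, neuron counts independent of the reporter, and adult replacement with a constant γ2 copy if the question concerned rhythms.

But that problem needs sustained loss of inhibition. These mice spent twelve weeks expressing an opsin that had never been illuminated. Their receptors were intact, and their inhibitory input was suppressed for just two minutes, while feeding was being measured. There was no prolonged disinhibition to cause degeneration. I can use the ordinary analysis.

1. I will check expression and fiber placement, applying the agreed exclusion rules without looking at behavior, so that the results cannot influence which mice stay in.

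2. I will confirm from the slice recordings that light reduces inhibitory transmission at these terminals, because terminal silencing can be incomplete.

3. For each mouse, I will subtract the mean lick rate of the two dark periods from the rate during illumination. Using both periods helps account for slowing over the meal.

4. I will compare those differences between opsin and fluorophore groups, treating each mouse as one observation. The fluorophore group accounts for heating and visible light.

5. I will inspect the final dark period separately for recovery or rebound, then report the group difference with its confidence interval.

If licking changes specifically in the opsin group, I will describe it as an acute effect of reducing this input. I see no reason to request a degeneration time course or a replacement line for this question.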